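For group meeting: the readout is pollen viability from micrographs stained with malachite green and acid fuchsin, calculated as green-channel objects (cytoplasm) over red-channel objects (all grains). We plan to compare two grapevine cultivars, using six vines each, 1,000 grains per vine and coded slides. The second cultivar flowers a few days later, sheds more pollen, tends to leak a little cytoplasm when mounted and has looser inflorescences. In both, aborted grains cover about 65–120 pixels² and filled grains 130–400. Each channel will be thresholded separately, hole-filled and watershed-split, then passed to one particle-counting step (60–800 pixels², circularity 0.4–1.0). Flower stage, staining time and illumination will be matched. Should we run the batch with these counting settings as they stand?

I first need to check what each channel sees. Acid fuchsin absorbs green light, so cytoplasm is dark in the green channel. Malachite green absorbs red, so walls are dark in the red channel. The assignment makes sense, but the counter only registers dark patches of an allowed size and shape, and nothing requires a green-channel patch to be a grain.

Do the cultivar differences matter? Matching flower stage handles the later flowering, and inflorescence looseness does not enter a per-grain ratio. Heavier shedding could crowd slides, but watershed splitting addresses touching grains, and the 800-pixel² ceiling is no obstacle to counting single ones. Sampling error at 1,000 grains is at most about 1.6 percentage points per vine, which is adequate.

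The leakage is harder to dismiss. Escaped cytoplasm should take up fuchsin, and rounded droplets would pass a circularity limit of 0.4. Having no wall, they would add to the numerator without adding to the denominator. A grain that leaks only a little would probably still count too. Ten accepted droplets per hundred grains would turn a true 70% into 80%, mainly in the second cultivar. Coding the slides and matching the staining would not remove that bias.

Would the size filter stop them? The 60-pixel² floor is needed in the red channel to retain aborted grains of 65–120. In the green channel I only want filled grains, which start at 130, so the shared floor leaves an unnecessary opening for droplets and fragments. Raising it in both channels would discard the aborted grains and push viability toward 100%. The two channels need different limits.

I would not run the settings as they stand. I would keep 60–800 pixels² for red and use about 125–800 for green. Since droplet sizes are unmeasured and cytoplasm can be smaller than its grain, I would check overlays on a few coded fields from each cultivar, confirming that this floor rejects leaked material and retains filled grains, and then run the batch.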